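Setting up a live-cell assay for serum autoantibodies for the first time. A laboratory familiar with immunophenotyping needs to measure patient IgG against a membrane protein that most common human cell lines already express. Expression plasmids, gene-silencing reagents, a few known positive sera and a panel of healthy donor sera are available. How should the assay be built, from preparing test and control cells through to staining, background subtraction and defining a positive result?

Compare overexpressing cells with silenced cells, because untransfected controls also bind the autoantibody. In HEK293 cells, transfect siRNA (10 to 20 nM) 72 hours before staining and plasmid 24 to 48 hours before. Confirm both with an extracellular-epitope antibody, switching to CRISPR knockout if much expression remains.

Detach without trypsin. Incubate 100,000 cells with heat-inactivated serum for an hour at 4°C, starting at 1:100 and optimising with your positives. Wash twice, add fluorescent Fc-specific anti-human IgG and viability dye for 30 minutes, then wash and acquire live singlets.

For each serum, subtract the silenced cells' median fluorescence from the overexpressing cells' median. Set the cutoff at the healthy mean plus three standard deviations, ideally from 30 or more donors. Include positive, negative and secondary-only controls every run, and repeat and titrate positives.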